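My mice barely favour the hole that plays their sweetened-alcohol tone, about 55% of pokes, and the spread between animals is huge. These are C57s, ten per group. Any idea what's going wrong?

My best bet is that the tone is only a weak reinforcer, which is common in C57s, and that low poke counts are making the percentages noisy. With 20 pokes, chance alone gives scores from about 30 to 70%.

First check whether they learned the pairing by comparing port entries during the tone with the period just before it. If there is little difference, confirm that they drink the reward, then train for another week or two with a 10 second tone and variable intervals averaging two minutes. Mild food restriction helps, although it adds a caloric motive.

If they did learn, suspect the test, since mice poke holes for their own sake. High counts in both holes may reflect exploration, so try habituating them with both inactive, then counterbalance the active side against their preferences. An early preference that fades suggests extinction, so give reminder pairings between tests. I would run about four daily 30 minute tests, with each active poke earning a 2 to 3 second tone. In rats, a first test can miss a preference for an ethanol cue even after habituation. That may not hold in every lab or in mice, so check each day's counts.

Analyse counts rather than percentages, and plot them against each mouse's training performance to see whether poor learners explain the spread. If the preference stays weak, switch to levers, which attract less spontaneous responding, and plan on about 16 to 20 per group, including unpaired controls.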